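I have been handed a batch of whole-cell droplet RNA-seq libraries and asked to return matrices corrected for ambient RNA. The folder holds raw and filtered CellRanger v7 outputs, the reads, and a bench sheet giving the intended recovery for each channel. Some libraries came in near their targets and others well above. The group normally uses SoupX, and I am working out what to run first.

SoupX will believe whatever I tell it is a cell. It measures contamination from genes appearing in clusters that should not express them, and a cluster of empty droplets looks almost entirely contaminated. If those explain the generous yields, my estimate could be several times too high, and I would subtract real expression.

So I will begin with a log UMI histogram for every library. Where surplus calls coincide with a separate low peak, I will rerun with `--force-cells` about 20% above the bench target. Setting `--expect-cells` would not do, because it caps nothing. I want a remnant of the low peak as evidence that I have reached past the good cells, and I will raise the number if none remains.

Next I will cut at each library's own trough, first clustering provisionally so that I can spare small cells with markers of their own. After reclustering, I will run `autoEstCont` with the full raw matrix supplied.

This approach rests on one tissue, so I will try neighbouring caps. I want a steady estimate, commonly 0–10%, before running `adjustCounts`.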